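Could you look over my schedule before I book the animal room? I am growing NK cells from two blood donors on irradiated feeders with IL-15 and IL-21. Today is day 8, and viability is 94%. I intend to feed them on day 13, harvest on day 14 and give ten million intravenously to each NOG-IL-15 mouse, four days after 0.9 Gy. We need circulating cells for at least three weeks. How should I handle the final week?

The usual schedule supplies cytokines right up to harvest, but it delivers cells so activated that irradiated mice can lose weight within 24–48 hours, severely with some donors. A harvest wash leaves that activation in place. I would finish with a cytokine-free rest.

Grow extra cells to cover losses. On day 14, stain a sample, wash the culture and reseed at about one million per mL in RPMI with 10% serum. Leave out IL-15 and IL-21, including at any later feed. Inject on day 16, which puts irradiation on day 12. Before injecting, confirm that CD69 has dropped while viability, CD16, NKp46 and NKG2D have held. The mice supply IL-15, so engraftment and antibody-dependent killing should be preserved.

The evidence for resting is limited, so pilot both donors in irradiated mice. Weigh them beforehand and daily under your approved humane endpoints. You want steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells at three weeks. If activation or weight loss persists, rest for four days or change donor.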